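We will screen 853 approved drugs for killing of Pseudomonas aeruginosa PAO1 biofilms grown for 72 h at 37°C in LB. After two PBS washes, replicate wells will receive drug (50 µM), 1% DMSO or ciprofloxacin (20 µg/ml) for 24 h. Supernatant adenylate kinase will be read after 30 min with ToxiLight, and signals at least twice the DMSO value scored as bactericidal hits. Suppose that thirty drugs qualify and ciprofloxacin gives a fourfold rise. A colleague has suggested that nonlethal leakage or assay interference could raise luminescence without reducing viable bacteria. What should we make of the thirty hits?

I'll follow a well through the procedure and ask what besides death could double its light. Three days in LB leaves some extracellular adenylate kinase from natural lysis and release, but the two PBS washes remove most of the soluble material. Washing may dislodge or stress cells, and the plastic may adsorb some enzyme, yet the control wells experience both. DMSO at 1% is well tolerated by Pseudomonas and is represented in the baseline. Secreted proteases could degrade released enzyme over 24 hours, which would mainly hide hits, and ciprofloxacin's fourfold rise shows that a useful signal survives.

Could the drugs cause nonlethal leakage? Adenylate kinase is a mainly cytoplasmic protein of roughly 23 kDa. Letting ions through, or loosening the outer membrane, won't release that pool. Substantial escape generally needs an inner membrane breach that a cell is unlikely to survive. To explain the list, many drugs would have to double extracellular enzyme while sparing the cells, and I find that much less likely than lysis.

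Then there is the detection reagent, which supplies ADP and uses luciferase to report the ATP formed. Drugs at 50 µM can inhibit either enzyme or absorb the light, but those effects lower the signal. Fluorescent drugs receive no excitation light, and the luciferase stabilization that inflates cellular reporter assays has little opportunity in a 30-minute reaction with added enzyme. An occasional artifact is possible, but I see no reason for it to dominate.

I would take the thirty as credible bactericidal hits and expect most to reduce viable biofilm counts. The fold rise doesn't translate into a log kill, so it establishes neither eradication nor a potency ranking. I would carry them into colony counts from washed, dispersed biofilms to measure how much each kills, expecting the colleague's concern to account for a minority.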